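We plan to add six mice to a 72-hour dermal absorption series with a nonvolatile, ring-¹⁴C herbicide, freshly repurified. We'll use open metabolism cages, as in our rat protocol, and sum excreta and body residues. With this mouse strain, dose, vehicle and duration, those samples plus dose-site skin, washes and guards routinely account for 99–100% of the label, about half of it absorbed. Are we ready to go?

Degraded tracer would be most people's first question, but yours is freshly purified.

What caught my eye was a rat protocol being used on mice. Borrowed methods bring along assumptions from their original subjects, in this case that nothing is exhaled. Mice given a low skin dose can lose roughly a quarter of absorbed label as CO₂ even when rats lose almost none, and oral mouse data don't limit that loss. Open cages then understate absorption.

For that to happen, however, label has to go missing. Your recovery is essentially complete under the very conditions you will use. A gap of at most 1% cannot conceal a meaningful loss when about 50% is absorbed.

Your own dermal mouse balance justifies working without air traps, so go ahead. Sum urine, feces, cage rinse, gut contents, tissues and carcass, and report washed dose-site skin separately.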